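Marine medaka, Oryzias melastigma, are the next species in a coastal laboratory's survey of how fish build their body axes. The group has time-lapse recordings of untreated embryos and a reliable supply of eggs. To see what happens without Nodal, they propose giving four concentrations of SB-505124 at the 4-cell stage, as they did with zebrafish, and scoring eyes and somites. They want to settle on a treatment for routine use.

Vary the starting stage as well as the dose, and include the blastula. The reason follows from how a scorable embryo arises: the yield equals the fraction remaining intact multiplied by the fraction of those showing defects. If early exposure drives the first term toward zero, a dose series begun during cleavage can miss a perfectly useful drug.

Japanese medaka illustrate the danger. Unlike zebrafish, they are reported to disintegrate when treated before the blastula stage. Yet just 7.5 µM, started in blastulae, produces somite loss, severe nervous system defects and frequent cyclopia. That evidence is limited, and your species needs its own check.

Cross 4-cell, morula and blastula starts with, for example, 3.75, 7.5 and 15 µM, adding solvent controls at each start. Identify stages by appearance, since developmental clocks differ between species. Keep all starts ahead of gastrulation, when Nodal will have acted, and leave the drug on through late segmentation.

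Record the two fractions separately. Select a stage that keeps embryos whole, then the lowest concentration that reliably gives defects.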